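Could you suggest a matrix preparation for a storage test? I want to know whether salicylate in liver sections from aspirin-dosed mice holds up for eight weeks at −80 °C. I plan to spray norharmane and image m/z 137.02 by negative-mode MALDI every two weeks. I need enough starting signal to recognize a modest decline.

Put 5 mM peracetic acid in the matrix. In mouse liver it raises spotted salicylate signal roughly 1.5- to 3-fold, and it also improves signal after aspirin dosing. Measure it carefully, because 1 mM does little and 10 mM forfeits the entire gain. A tenfold screen would miss the effect, and a dose that drifts between sessions could look like salicylate loss.

Prepare 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid and the additive. Spray 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.

Before storage begins, dry equal droplets of 1 mM salicylate on adjacent undosed liver sections. Make three separate sprays with the additive and three without, and compare raw m/z 137.02 intensity. If the advantage does not exceed the scatter, check your stock's strength and try 2, 3.5 and 7 mM, staying with plain matrix if none helps.

Once 5 mM passes, fix that concentration for all eight weeks and mix it fresh for each session.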